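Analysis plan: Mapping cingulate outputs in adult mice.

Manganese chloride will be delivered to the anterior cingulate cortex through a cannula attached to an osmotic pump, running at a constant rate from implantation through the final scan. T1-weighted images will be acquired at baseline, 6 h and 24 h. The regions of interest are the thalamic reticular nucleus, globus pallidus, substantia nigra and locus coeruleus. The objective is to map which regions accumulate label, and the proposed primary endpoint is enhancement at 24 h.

The 24 h endpoint will be retained. A late scan understates early targets when a single nanoliter injection empties during the first day. Under those conditions, a direct target such as the locus coeruleus can enhance by 6 h and then decline, while the pallidum and nigra continue to gain, possibly through relays.

In this experiment the pump is still running at the last scan. The cortical source is continually replenished, so direct targets will not lose their supply through its depletion. We therefore expect signal to rise or level off in labeled regions, and the final image is a reasonable measure of accumulation.

Images will be aligned and intensity-normalized. For each bilateral region, enhancement will be calculated as 100 × (S(t)/S(baseline) − 1), where S is mean intensity. A mixed model with animal as a random effect will estimate the change from baseline to 24 h, with 6 h as a secondary endpoint.

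Because timing under infusion depends on the delivery rate, a short pilot series will confirm that enhancement is measurable and the cannula remains open.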